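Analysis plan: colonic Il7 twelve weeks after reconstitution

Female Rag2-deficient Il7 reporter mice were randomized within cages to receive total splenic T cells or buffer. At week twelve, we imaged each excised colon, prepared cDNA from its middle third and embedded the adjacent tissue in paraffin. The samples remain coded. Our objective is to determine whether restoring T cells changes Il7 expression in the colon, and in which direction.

We predict lower light but modestly higher Il7/β-actin. By consuming IL-7, T cells should reverse epithelial hyperplasia and ease the apparent receptor-dependent repression of Il7. Light alone cannot measure expression, because epithelial loss dominates it. That loss largely cancels in qPCR, where target and reference fall together.

We will estimate producer number from coded sections and divide the fold change in light by the fold change in producers. Agreement will mean that this quotient and qPCR move in the same direction. Because other laboratories' findings are mixed, we will check both predictions with two-sided tests.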